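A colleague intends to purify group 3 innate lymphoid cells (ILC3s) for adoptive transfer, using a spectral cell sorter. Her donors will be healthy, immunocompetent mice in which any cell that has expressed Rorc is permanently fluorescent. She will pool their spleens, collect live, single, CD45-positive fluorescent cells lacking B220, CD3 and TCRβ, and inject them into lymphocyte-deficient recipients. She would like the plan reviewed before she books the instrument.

Add CD5 in its own channel and collect only the CD5-negative cells. T cells share the fluorescent label and far outnumber ILCs, and some pass CD3 and TCRβ exclusion. In spleen, these CD5-positive cells, mainly αβ T cells, can make up around three quarters of the proposed gate. She could be injecting mostly T cells and crediting their effects to ILC3s. Rerunning the sorted cells through the same gate would not reveal this, since they have already passed it once.

She should place the CD5 boundary using a fluorescence-minus-one control, with the donors' own T cells as the positive reference. One way to check the product is quantitative PCR for Trac and Trdc in both CD5 fractions, alongside T cell and T cell-free controls. She should expect abundant Trac in the discarded cells and a little of each transcript in those kept. Because the label also marks former Rorc expressers, a spare aliquot should be stained for RORγt.

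I would approve the sort with CD5 added and enough donors to allow for keeping only about a quarter of the original gate.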